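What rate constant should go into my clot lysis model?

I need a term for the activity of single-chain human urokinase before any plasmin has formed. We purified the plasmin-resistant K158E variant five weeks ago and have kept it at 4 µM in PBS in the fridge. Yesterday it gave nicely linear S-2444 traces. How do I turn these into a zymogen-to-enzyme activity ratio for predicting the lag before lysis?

Most people would divide by the two-chain rate, but that could make your predicted lag too short. Despite resisting plasmin, K158E gets cut after residue 158 in the fridge, apparently by urokinase itself. A percent or two of active enzyme swamps the zymogen signal.

Prepare a new batch and store it in PBS with 10 mM benzamidine. Before each session, remove the inhibitor by size exclusion, then assay immediately and use that ratio. Evidence for this cleavage is limited and long-term protection is unproven, so check that rates stay at their day-zero level.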